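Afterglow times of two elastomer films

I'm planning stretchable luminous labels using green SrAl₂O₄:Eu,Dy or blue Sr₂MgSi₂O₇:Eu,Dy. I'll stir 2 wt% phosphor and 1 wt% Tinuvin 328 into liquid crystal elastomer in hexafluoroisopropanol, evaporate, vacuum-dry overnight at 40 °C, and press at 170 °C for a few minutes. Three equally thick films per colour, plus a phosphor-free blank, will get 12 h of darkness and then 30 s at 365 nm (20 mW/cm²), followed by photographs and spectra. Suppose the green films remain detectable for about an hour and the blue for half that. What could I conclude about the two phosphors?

The charging light has to compete with Tinuvin 328, which absorbs strongly at 365 nm. At 1 wt% it is roughly 0.03 M, and an absorption coefficient of around 10,000 M⁻¹ cm⁻¹ implies a tenfold loss every 30–40 µm. Your 0.6 J/cm² supplies about 10¹⁸ photons/cm², against roughly 10¹⁵–10¹⁶ europium ions/cm² in the top 50 µm. Surface grains should charge well, but those deeper than roughly 100 µm will get little. This shortens both afterglows, although the filter is the same for both colours and passes their emission at about 520 and 470 nm.

Strontium aluminate is also moisture-sensitive and could suffer in wet, mildly acidic hexafluoroisopropanol, whereas the silicate is more resistant. That would penalise green, so it cannot explain green lasting longer. Brief pressing at 170 °C should harm neither lattice.

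Finally, detection time depends on initial brightness and detector colour sensitivity as well as decay. With a tail falling roughly as 1/time, a twofold signal advantage alone doubles the time to threshold. Your spectra, corrected for instrument response, can separate these contributions.

You could conclude that the green phosphor gives about twice the detectable afterglow in this formulation, with this charging and detection method, and is the better choice for a long-glowing label. That ranking agrees with the usual behaviour of these materials. The hour and half hour describe your films, so they should not be quoted as intrinsic phosphor lifetimes or as a twofold difference in decay rate.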